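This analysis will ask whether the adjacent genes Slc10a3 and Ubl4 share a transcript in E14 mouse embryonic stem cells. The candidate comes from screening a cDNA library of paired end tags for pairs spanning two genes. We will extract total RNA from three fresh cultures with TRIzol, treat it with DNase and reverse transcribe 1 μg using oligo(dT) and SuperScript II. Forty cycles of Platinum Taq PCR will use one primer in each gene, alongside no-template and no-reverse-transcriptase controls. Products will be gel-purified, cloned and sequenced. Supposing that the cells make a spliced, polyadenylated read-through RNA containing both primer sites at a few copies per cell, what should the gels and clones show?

My first thought is that the library candidate could be two cDNAs joined during construction. But this test starts from fresh RNA, with no ligation before PCR, so that error would not carry over. Random joining would also rarely pair immediate neighbours.

Next I ask what separates the sample from its no-reverse-transcriptase control. Both contain any residual genomic DNA, so that comparison is fair. Only the sample contains cDNA, however, so template switching would not cancel. It is usually rare and favours shared sequence, and it would hardly give the same canonical splice junction in three cultures.

Is there enough template? At roughly 10–20 pg of RNA per cell, 1 µg represents 50,000–100,000 cells. Even with 10% conversion and a tenth of the cDNA per PCR, I get roughly a thousand or more templates, ample for forty cycles at an ordinary amplicon length.

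I therefore expect a discrete band of the spliced size from all three cultures, with no corresponding band in either control. The clones should show Slc10a3 sequence joined to Ubl4 in genomic order, with introns removed at canonical splice sites, perhaps with minor isoforms or occasional Taq substitutions. That would confirm a shared transcript, without measuring its abundance.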